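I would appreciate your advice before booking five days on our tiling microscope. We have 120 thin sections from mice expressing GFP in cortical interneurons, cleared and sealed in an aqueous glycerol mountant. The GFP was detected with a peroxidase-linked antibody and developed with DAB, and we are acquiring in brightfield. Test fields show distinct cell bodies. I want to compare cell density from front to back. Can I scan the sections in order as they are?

Set up Köhler illumination, fix the exposure and white balance, and scan the sections in order in their present mountant.

A long run becomes a concern when the signal is GFP's own fluorescence in aqueous-cleared or expanded tissue. That fluorescence declines under excitation and during days at room temperature, so late fields can seem to hold fewer cells. In that setting, 1% (w/w) EDTP (Quadrol) in the medium, gel and bath offers partial protection. Your camera, however, records light absorbed by a DAB deposit. The deposit is stable over your schedule, and it does not matter whether the GFP beneath it still fluoresces. Remounting with an additive would gain you nothing.

Let the lamp stabilize each day and capture a blank field for shading correction. Check focus and make sure the coverslips remain sealed. Apply one counting rule throughout, avoid counting cells twice where tiles overlap, and divide each count by the cortical area sampled. You can then compare positions within each mouse, treating animals as your replicates.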